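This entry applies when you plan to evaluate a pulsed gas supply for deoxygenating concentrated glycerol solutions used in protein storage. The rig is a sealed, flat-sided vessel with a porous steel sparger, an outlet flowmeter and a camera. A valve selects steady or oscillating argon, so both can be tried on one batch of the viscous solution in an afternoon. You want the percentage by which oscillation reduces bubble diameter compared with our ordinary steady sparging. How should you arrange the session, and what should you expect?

Flipping between modes and averaging the steady readings could make the oscillator look less effective than it is. With viscous imidazolium ionic liquids and 20 µm sintered alumina in sealed cells, steady bubbles can be roughly a third smaller after oscillation, which can hide half or more of the difference between modes. The cause is unresolved. For glycerol and steel, treat this as a risk, and do not expect those particular figures.

1. Fit a clean, dry sparger, and test the oscillator only with the sparger disconnected. Pulsing during setup could compromise the control before you have measured it.
2. Pass steady argon until the mean diameter stops changing, then collect every control image you need. This is the only part of the session known to represent sparging with no history of oscillation.
3. Select oscillation, adjust the outlet flow to its earlier value, and take images. Matching at the outlet keeps a change in gas delivery from being mistaken for an effect of pulsing.
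4. Calculate 100 × (1 − oscillating diameter/initial steady diameter). The initial value is used because our ordinary sparging never involves the oscillator.
5. Go back to steady argon at the same outlet flow and image again. Log this as its own condition, with the minutes since switching. A smaller diameter here warns you that early and late steady readings are not interchangeable on this rig.
6. Drain, clean and dry everything completely before a replicate, then verify the starting diameter. A timed rest is no substitute, because any effect might fade in about half an hour or last until cleaning or drying.

If you need to alternate modes, first run a clean, dry sparger steadily for a whole session and let any drift level off. Then oscillate, return to steady flow and size freshly detached bubbles for an hour. If only the bulk bubbles remain small, let the solution clear. Alternate only after demonstrating a return to the starting size, and allow that delay at every return to steady flow.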